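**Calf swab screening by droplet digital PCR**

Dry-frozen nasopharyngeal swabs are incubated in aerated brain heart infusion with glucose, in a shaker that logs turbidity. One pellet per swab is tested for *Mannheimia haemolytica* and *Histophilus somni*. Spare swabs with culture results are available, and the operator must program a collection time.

Collecting at the turbidity plateau can understate *H. somni*, which may keep increasing after the dominant bacteria stop.

1. Keep it on the panel, because it can grow from swabs without added CO₂ or supplements.
2. Sample known positives and negatives at 0 hours and every two hours from 8 to at least 16, to capture late growth.
3. Plot each species' digital counts by culture status, because pooling hides uncommon positives.
4. Program the time when targets are jointly highest in positives and clear of negatives. Expect about 14 hours, but follow your curves, since supporting evidence is limited.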